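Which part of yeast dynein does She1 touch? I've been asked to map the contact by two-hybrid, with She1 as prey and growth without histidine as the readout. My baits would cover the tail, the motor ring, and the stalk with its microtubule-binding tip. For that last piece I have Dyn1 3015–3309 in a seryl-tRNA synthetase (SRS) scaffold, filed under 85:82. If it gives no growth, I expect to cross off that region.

A bait reports on the conformation it holds as well as the residues it contains. Mine begins four residues before the real 85:82 boundary, which puts its stalk in the weak 89:82 register. Two-hybrid misses She1 with this fusion even though microscopy shows binding, so I would be crossing off a true contact.

I need Dyn1 3097–3220 mounted directly on SRS's own helices, with 23 residues going out, 29 coming back, and the globular body intact. This graft grips microtubules about ninefold more tightly and does detect She1 by two-hybrid. It can switch on the histidine reporter unaided, so I'll limit background with 5 mM 3-aminotriazole and plate an empty-prey control.

I shouldn't overinterpret the difference between baits. The graft probably favors the strong-binding shape She1 prefers, but replacing the stalk might also alter folding or access.

For later purified-protein work on the native stalk, I'd use 3019–3309 with the K3077C/A3250C disulfide and no reductant. Today I'll order primers for the graft.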